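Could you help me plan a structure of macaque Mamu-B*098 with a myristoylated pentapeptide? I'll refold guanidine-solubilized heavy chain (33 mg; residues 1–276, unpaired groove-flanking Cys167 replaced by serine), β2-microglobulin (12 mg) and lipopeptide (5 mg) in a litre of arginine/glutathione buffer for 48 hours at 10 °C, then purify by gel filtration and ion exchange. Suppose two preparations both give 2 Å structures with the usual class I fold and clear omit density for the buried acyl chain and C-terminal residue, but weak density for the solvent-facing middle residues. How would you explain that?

I start from what electron density measures: an average over all the molecules in the crystal. Atoms that hold one position show clearly, while atoms spread over several fade, even when fully present. A lipopeptide anchored at both ends with an exposed middle could give just this pattern.

Could something else occupy those sites? A featureless tube might be a fatty acid carried over from expression, or PEG if that is the precipitant. But with no lipopeptide bound, I would expect an empty or nondescript C-terminal pocket, rather than a recognisable residue making the expected carboxylate contacts. Cleaved fragments could fill both ends, but they would have to form in a cold mixture of purified components and both survive two columns, in both preparations. The intact ligand is also plentiful, at roughly 7 µmol against 1 µmol of heavy chain. Low overall occupancy fits poorly too, since it would weaken the anchors along with the middle.

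I also wonder about Cys167Ser, because it borders the groove. To explain the pattern, it would have to loosen the groove or remove a contact that holds the central residues. It swaps one sulfur for oxygen and breaks no disulfide, and the normal fold and ordered anchors argue against appreciable distortion. A small local adjustment is possible, but an effect on residues pointing into solvent is unlikely.

I would therefore explain the result as an intact lipopeptide held by its myristoyl chain and C-terminal residue, with the middle adopting several conformations. The maps cannot distinguish motion from static disorder. I would proceed as planned, expect higher B-factors in the middle, model only what the density supports, and avoid claims about particular side-chain orientations there.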